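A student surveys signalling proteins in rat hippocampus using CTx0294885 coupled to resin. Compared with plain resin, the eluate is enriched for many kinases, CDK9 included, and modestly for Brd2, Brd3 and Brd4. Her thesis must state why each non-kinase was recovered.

**1. How should she describe the three Brd proteins?**
They are putative direct binders, probably through their bromodomains. Diverse kinase inhibitors, including hers and VI16743, enrich them together, and no obvious acetyl-lysine mimic is required.

**2. Why not credit CDK9?**
Broad-spectrum resin captures CDK9 regardless, and Brd2 and Brd3 lack the motif Brd4 uses to recruit it.

**3. What would test the assignment?**
Enrichment alone cannot exclude indirect capture, so she should titrate BET and CDK9 inhibitors separately. Displacement by the former, with retention when CDK9 leaves, supports direct binding.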